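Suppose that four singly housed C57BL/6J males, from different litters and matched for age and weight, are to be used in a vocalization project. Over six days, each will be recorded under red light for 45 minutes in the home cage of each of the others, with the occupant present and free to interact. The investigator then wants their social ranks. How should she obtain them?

Ranking animals that live apart raises the question of whether any order exists to be measured. Brief contests probably cannot create one, and strangers that meet only in a tube may exchange places for a week. That difficulty, however, requires a lack of territorial experience. The recording schedule already gives every pair a long encounter on each member's ground.

Ordinary tube testing is therefore suitable, with no further preparation. She should run two round robins daily for at least seven days, reversing the order in the second. Since stability varies between laboratories, she should apply the routine criterion of four round robins with unchanged ranks.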